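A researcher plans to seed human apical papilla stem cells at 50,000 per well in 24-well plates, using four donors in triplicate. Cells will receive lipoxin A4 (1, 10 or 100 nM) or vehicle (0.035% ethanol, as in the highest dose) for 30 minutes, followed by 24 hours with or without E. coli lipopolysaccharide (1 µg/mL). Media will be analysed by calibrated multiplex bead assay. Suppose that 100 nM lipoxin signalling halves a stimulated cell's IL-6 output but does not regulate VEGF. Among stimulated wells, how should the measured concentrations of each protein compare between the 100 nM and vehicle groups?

The concentration in each well reflects output per cell, cell number and medium volume, so I want to know whether anything added changes more than the intended signalling.

My first thought is that the ethanol or the lipoxin could kill cells, lowering both proteins by leaving fewer producers. But 0.035% ethanol is about 6 mM, far below the percent-range levels usually needed to kill cultured cells in a day. It is also identical in the two groups, so even a subtle effect on the lipopolysaccharide response is shared. Lipoxin at 100 nM is a signalling dose, well below the concentrations at which fatty acids disrupt membranes. To mimic a halving, it would have to remove about half the cells early on, which is implausible. A large gain in cell number within 24 hours is also unlikely.

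Then I consider the medium and plastic, which can adsorb some lipoxin while the cells inactivate more. That could shorten exposure, but the 30-minute pretreatment lets it engage receptors before stimulation, and the supposition already grants that this dose halves output.

Finally, the beads have finite binding capacity, and stimulated stromal cells can release a lot of IL-6. Readings above the standard curve could compress a twofold difference. Calibration makes that visible, though, and ordinary dilution fixes it, with VEGF read at a lower dilution if necessary. I see no reason for traces of ethanol or lipoxin to disturb antibody capture, and lipopolysaccharide is equal on both sides.

I therefore expect IL-6 in the stimulated 100 nM wells to be about half that in the stimulated vehicle wells, while VEGF should be about the same in both. Absolute concentrations will vary between donors, but the within-donor ratios should sit near 0.5 for IL-6 and 1 for VEGF.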